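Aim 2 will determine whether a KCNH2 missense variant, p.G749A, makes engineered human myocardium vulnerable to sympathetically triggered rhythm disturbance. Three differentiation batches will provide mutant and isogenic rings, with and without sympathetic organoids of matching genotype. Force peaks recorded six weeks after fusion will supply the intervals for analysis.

The conventional isoprenaline challenge would give a false negative, because it accelerates these innervated mutants without revealing the irregularity that nicotine under atropine elicits. We will accordingly test innervated rings of both genotypes with 1 µM isoprenaline and, independently, 30 µM nicotine under 100 nM atropine. Interval standard deviation will be compared against baseline and between genotypes. Mutant rings without neurons will undergo the nicotine challenge, and only worsening from their own resting variability will suggest a direct drug effect. Our conclusion on sympathetic triggering will require results from both challenges.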